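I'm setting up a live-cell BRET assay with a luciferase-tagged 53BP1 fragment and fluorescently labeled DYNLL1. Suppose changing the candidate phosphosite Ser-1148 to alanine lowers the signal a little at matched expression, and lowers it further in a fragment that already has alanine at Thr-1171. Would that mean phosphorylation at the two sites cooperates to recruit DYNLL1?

That pattern wouldn't establish it. These substitutions are known to reduce binding cumulatively, and they probably do so by weakening the sites directly. Thr-1171 belongs to the second anchor. Ser-1148, though five residues before the first, is predicted to sit at the end of the strand DYNLL1 holds. Reading the interaction by light doesn't separate a missing phosphate from an altered residue.

I'll take the parent, both singles, the double and an anchor-disabled fragment into a lysate binding assay, with and without phosphatase, and confirm that the phosphate is fully gone. If a mutant stays weaker than the treated parent, the residue itself counts. If treatment brings the parent down to a mutant that doesn't move, phosphate there probably counts.

To examine the surrounding phosphosites, I'll first try a sensor that keeps each anchor, at least five upstream residues and a short downstream margin, and check that it binds normally. For now, I'd describe the supposed result as reduced association of the mutants and hold off on a kinase model.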